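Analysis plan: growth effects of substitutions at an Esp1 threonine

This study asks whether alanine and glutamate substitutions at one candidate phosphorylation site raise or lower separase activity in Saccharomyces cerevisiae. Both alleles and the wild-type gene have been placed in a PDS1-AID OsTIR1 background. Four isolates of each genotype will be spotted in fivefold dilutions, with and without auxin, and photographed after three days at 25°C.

No allele will be classified until the degron control has been compared on auxin with centromeric wild-type ESP1 and with empty vector, at a dose permitting weak but measurable growth. Treating depleted cells as securin nulls that lack separase function could invert every call, because partial depletion can leave separase overactive.

If additional ESP1 reduces growth, suppressing alleles will be classed as less active and aggravating alleles as more active. Rescue will invalidate this rule, and no effect will be reported as an uncalibrated assay. Because the rule has narrow supporting evidence, calibration will be repeated whenever background or temperature changes.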